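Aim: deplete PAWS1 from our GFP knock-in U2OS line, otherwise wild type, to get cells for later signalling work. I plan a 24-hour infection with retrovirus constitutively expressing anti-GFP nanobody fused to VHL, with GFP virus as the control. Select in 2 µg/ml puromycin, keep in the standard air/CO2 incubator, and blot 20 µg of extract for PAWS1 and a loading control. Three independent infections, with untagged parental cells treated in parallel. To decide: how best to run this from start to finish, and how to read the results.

The nanobody binds GFP, and VHL recruits the Cullin 2 ligase, which ubiquitinates tagged PAWS1 for destruction by the proteasome. Constitutive expression should keep the protein low, while untagged PAWS1 is spared.

Could extra VHL disturb HIF1α? In a normal air/CO2 incubator, HIF1α is already degraded within minutes, so more VHL has little left to remove. Competition for Cullin 2 should not stabilise it either, because the fusion itself carries VHL's HIF-binding site. This needs no change to the plan.

Infect subconfluent, dividing knock-in and parental cells with each virus for 24 hours, using about 8 µg/ml polybrene. Replace the medium, allow a day for recovery, then select in 2 µg/ml puromycin until an uninfected dish has died, usually within two to four days. Expand the pools, harvest at matched density with protease inhibitors and blot 20 µg. Quantify PAWS1 against the loading control in the linear range, comparing each fusion sample with its own GFP control across the three infections.

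Success is strong loss of the PAWS1-GFP band, which runs about 27 kDa above native PAWS1, with no change in parental cells. That shows tag-dependent depletion. A persistent native-sized band in the knock-in would indicate an untagged allele, while weak depletion calls for checking fusion expression. If the expected pattern appears, freeze early-passage pools and use them, with their matched controls, for the signalling work.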